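# Diastereomer mixtures in sulfamides made from amino esters

When you link two chiral amino esters through a sulfamide, the product is not always a single stereoisomer. For aspartate–glutamate and glutamate–glutamate sulfamides, the oxazolidinone route, which involves prolonged heating with excess base, can give a mixture of diastereomers. If you assume that configuration survives, you may dismiss extra NMR signals as an impurity and carry the mixture forward.

## Why it might happen

One possible explanation is that prolonged heating with base epimerizes the α-carbons. Alternatively, the mixture could originate in partly racemic starting material, oxazolidinone preparation or deprotection.

## How to check

1. Examine crude and purified product by NMR or HPLC. Mass alone cannot distinguish diastereomers.
2. Spike in a reference made from one partner's opposite enantiomer, to identify the second species and confirm that your method resolves it.
3. Measure the ratio early and late in the heating, and after deprotection. A rising epimer fraction implicates the step where it rises, while a constant one points further back.

## What to try first

A sulfamoyl chloride route gives these sulfamides with one set of carbon signals after purification. The change of route is a likely reason for the difference, though not an established one, and running both side by side from the same starting materials will settle it. The reagent and leaving group differ as well as the exposure to hot base, so copy the whole procedure before varying it. For the aspartate–glutamate sulfamide:

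1. Reflux (S)-dimethyl aspartate hydrochloride (25.32 mmol) with sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL), without base, for 24 hours. Isolate the crude sulfamoyl chloride.
2. Combine this chloride (4.00 mmol) with (S)-dimethyl glutamate hydrochloride (4.39 mmol) in dichloromethane (30 mL). Cool in ice and add triethylamine (5.38 mmol).
3. Stir for 30 minutes at room temperature, wash and chromatograph.
4. Hydrolyse the ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature. Acidify to pH 3, purify on C18 and crystallize as the tetrasodium salt.

Check this product too, since routine NMR can miss a little epimer.

## Where it applies

Don't assume that either route's outcome carries over to other amino acids or esters. With only one stereocentre in the product, extra signals cannot be an epimer, so look for impurities or rotamers, and assess racemization by chiral HPLC.

## The decision

Keep the oxazolidinone route if a method that resolves the diastereomers finds only one. If it finds a mixture and your starting materials are enantiopure, try the chloride route and measure again.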